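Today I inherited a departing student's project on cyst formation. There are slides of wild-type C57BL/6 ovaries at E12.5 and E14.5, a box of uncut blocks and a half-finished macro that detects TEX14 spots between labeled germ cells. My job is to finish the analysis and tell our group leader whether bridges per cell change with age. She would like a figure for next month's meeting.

Before fixing the macro, I should ask whether it sees bridges equally well at both ages. It will not, because TEX14 is added gradually. I expect it to catch about one bridge in two at E12.5 and nine in ten at E14.5, so a flat trend could look like a near doubling. Those expectations are not widely confirmed, and I will check them here.

I need fresh sections stained for RacGAP, TEX14 and germ cells, imaged every 0.5 µm or less. I will pick out RacGAP rings and bars between germ cells without displaying TEX14, inspecting them in three dimensions to weed out midbodies and remnants. A colocalization filter is tempting, but it would throw away the immature bridges again.

Once that list is fixed, I will score TEX14, with patches counting as positive. My figure will show RacGAP bridges per germ cell and percent TEX14-positive, with one point per ovary. If I can only use the old slides, I will label the axis "TEX14-positive bridges per germ cell" and explain that maturation could account for a rise.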